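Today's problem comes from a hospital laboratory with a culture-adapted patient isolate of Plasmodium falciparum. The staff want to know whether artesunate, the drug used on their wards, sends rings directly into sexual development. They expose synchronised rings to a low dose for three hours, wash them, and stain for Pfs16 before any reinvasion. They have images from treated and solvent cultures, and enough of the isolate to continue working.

Those images tell us which cells contain a protein. To claim conversion, we need evidence that the cells go on to develop.

Artesunate is converted to dihydroartemisinin, and rings pulsed with dihydroartemisinin can become Pfs16-positive more often within that cycle without yielding more gametocytes. The evidence is sparse, the cause is unknown, and we cannot assume that this drug and isolate behave identically. So we check. A solvent control will not settle a drug-dependent change in staining. Nor will insisting on one nucleus, because a stalled asexual parasite may have just one too.

First, choose a dose that most parasites survive, judged in a parallel culture that is free to multiply. Heavy killing makes the rates unreliable.

Second, repeat the pulse, call that day 0, and add N-acetylglucosamine after washing to prevent asexual multiplication.

Third, on day 1, before schizonts burst, determine total parasitaemia in each arm.

Fourth comes the step that matters most. On day 4, roughly 96 hours after invasion, make Giemsa smears and count unmistakable gametocytes per red cell. D shapes and elongated cells qualify. Doubtful round cells do not.

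Fifth, divide day-4 gametocytaemia by day-1 parasitaemia and multiply by 100. Report gametocytaemia beside this percentage, since a smaller denominator alone can lift it.

Sixth, take Pfs16 aliquots from those same cultures, block egress with ML10, and score them at about 48 hours. Compare the treated-to-control ratio for staining with the ratio for conversion.

Finally, smear both arms again later, in case the drug slowed development. It could also have killed young gametocytes, which an early reporter such as gexp02 would help reveal if a suitable line were available.

If staining alone rises, the laboratory has shown increased marker positivity without demonstrated conversion. Other stages and the following cycle remain separate questions.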